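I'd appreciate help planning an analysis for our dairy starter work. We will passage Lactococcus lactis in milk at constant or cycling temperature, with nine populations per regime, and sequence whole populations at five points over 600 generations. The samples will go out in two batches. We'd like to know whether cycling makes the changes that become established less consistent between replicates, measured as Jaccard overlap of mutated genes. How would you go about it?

Calculate the overlap twice, with and without mutations detected at only one time point. For gene sets A and B, J = |A∩B| / |A∪B|. A passing mutation in a gene unique to one population increases only the denominator, so a regime with more of these can look less consistent even if its established changes are just as parallel.

In Bacillus velezensis pellicles, excluding these transients raises J in monocultures and cocultures and leaves the treatment difference nonsignificant. The arithmetic applies to your cultures too, but whether it changes your answer needs checking.

1. Filter out ancestral variants, synonymous changes and mutations below 5% cumulative frequency within a population. Don't count on that threshold to eliminate transients.
2. Give each population a full gene set from everything left and a persistent set from mutations detected at two or more points. Include fluctuating mutations along with fixed ones.
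3. In each version, average J over the 36 pairs within each regime and subtract the cycling mean from the constant mean.
4. Shuffle regime labels among the eighteen populations, keeping nine in each, and recompute the gap thousands of times. Your P value is the fraction of shuffles at least as extreme as the real gap. Pairs share populations, so don't treat them as independent observations.
5. Record each population's proportion of transient-only genes and how many occur in other replicates. Look for associations with regime, depth and batch, and spread both regimes across your two shipments.
6. Rerun with high-frequency mutations first seen at generation 600 restored, as those could not be detected again.

Put the two gaps next to each other in your report. If filtering brings the gap near zero, it depended on transients, and a larger unshared fraction in the lower-scoring regime points to dilution. If its size barely moves but significance goes, suspect lower precision and don't declare the regimes equal. If it holds, transients aren't the whole explanation. Say that cycling makes established change less consistent only when the persistent sets show it.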